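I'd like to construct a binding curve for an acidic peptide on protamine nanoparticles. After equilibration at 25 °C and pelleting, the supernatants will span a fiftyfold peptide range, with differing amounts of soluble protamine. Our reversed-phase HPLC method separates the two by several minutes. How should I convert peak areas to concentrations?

Overlapping peaks would be the obvious fear, but yours are well apart. Less obviously, solutions of changing composition will all cross a supposedly neutral carrier, and such solids can keep a variable portion. Gauze used to collect fish mucus lowers antibody readings, probably by binding the protein.

Your instrument could similarly withhold peptide. If pure standards lost more than samples, you would overestimate free peptide and judge binding too weak.

Acidic peptide can be held over into the next injection, particularly with little protamine, and a stronger gradient is no sure cure. Prepare at least four standard levels in duplicate. Mix 190 µL of each, and of each particle-free supernatant, with 10 µL of 1.5 mg/mL protamine, and calibrate using pre-spike concentrations. Treat this 75 µg/mL as provisional: the vials should remain clear, and a protamine-only blank following your strongest standard should show almost no peptide.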